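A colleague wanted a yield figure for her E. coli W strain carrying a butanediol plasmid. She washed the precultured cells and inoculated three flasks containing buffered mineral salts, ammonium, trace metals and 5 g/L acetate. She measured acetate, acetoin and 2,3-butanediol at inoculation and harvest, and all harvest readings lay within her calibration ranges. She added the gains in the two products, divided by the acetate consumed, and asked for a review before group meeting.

Her calculation is appropriate, and she can present it.

A yield like this becomes misleading when the medium offers another substantial source of carbon. Yeast extract at 5–10 g/L, for example, can give healthy growth and account for almost all the product. An acetate-free control reveals that, although subtracting it does nothing to improve conversion. The remedy in that case is defined medium with vitamins and one dose of about 0.9 g/L aspartate, preferably with a host lacking ldhA and adhE, even under aeration.

Her recipe, however, contains no extract or amino acids, and washing removed the preculture broth. Acetate is the only organic substrate, so the product can reasonably be credited to it. She has no supplement background to subtract. She also has no need to add aspartate for this measurement, since some strains, including the W parent, grow without it.

For each flask, she should keep using yield = (acetoin formed + butanediol formed) / (starting acetate − final acetate), with everything in g/L. She can then report the mean and spread of the three values.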